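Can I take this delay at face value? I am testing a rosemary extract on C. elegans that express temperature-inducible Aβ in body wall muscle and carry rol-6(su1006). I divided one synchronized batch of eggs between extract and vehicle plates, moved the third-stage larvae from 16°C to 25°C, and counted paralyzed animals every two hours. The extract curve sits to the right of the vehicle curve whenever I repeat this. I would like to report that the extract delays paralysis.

Best answer: Yes, you can. The Roller marker causes trouble when you compare strains with different markers. In this assay, Rollers paralyze later than worms carrying the same Aβ construct with intestinal GFP, which can pass for protection. Your treated and untreated worms came from one batch of eggs, so both groups have the same marker and it cannot explain the gap. Read the time to 50% paralysis from each curve, subtract the vehicle value from the extract value within each run, and report the mean delay with its spread across runs.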